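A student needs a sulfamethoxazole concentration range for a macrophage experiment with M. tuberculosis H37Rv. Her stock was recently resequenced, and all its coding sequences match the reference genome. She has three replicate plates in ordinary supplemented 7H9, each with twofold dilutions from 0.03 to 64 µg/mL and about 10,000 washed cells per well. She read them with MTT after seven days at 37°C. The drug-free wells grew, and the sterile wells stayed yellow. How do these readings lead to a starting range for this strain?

Begin with what produces the signal. Living bacteria reduce yellow MTT to a purple product, so color reflects how much active biomass each well contains. As drug concentration rises, growth falls until the color no longer develops. That boundary is the MIC.

Carrying it over to macrophages assumes that the broth has not concealed a major change in susceptibility. For sulfonamides, this assumption fails in strains with defective MetH, such as CDC1551. They depend on MetE to recycle methylfolate, and vitamin B12 represses MetE. Since 7H9 lacks B12 and host cells appear to provide it, folate can become trapped during infection, making the drug much more potent. Such strains need MICs without B12, with it, and with it plus methionine, beside an intact reference.

This stock, however, matches H37Rv, whose MetH is functional. Without B12 it uses MetE, and with B12 it uses MetH. Folate is recycled either way, so the ordinary calculation applies to the plates she already has.

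1. The growth and sterility controls behaved properly, so the absence of color can be attributed to the drug.

2. On each plate, take the lowest concentration that prevents the color change, provided the higher concentrations also do. If every well is purple, record greater than 64 µg/mL and extend the series.

3. Because concentrations double, an observed MIC of m places the inhibitory boundary between m/2 and m. Replicates one dilution apart are therefore in reasonable agreement.

4. The scale is logarithmic, so combine the three values as their geometric mean: M = (m1 × m2 × m3)^(1/3).

5. Drug entry into cells is uncertain, so bracket that estimate, for example with M/4, M and 4M, checking that the macrophages tolerate each dose.

6. Compare colony counts from treated and untreated cells at 0 and 72 hours.

She can proceed with that range and report the outcome for H37Rv.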